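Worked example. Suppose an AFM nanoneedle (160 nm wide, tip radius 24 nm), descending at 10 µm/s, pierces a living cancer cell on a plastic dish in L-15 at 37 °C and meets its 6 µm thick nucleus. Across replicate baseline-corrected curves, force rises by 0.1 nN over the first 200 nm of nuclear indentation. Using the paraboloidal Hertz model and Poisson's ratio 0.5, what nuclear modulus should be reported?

Your cell sits warm in a medium buffered for air until the needle passes through its membrane. The nucleus is then indented by 200 nm in just 20 ms. Puncture may admit some calcium, but the needle reaches the nucleus within a fraction of a second, too soon for substantial remodelling of lamina or chromatin. The nucleus also has little time to relax, so the modulus applies to this loading speed.

The nucleus feels a very local push. The Hertz contact radius is √(Rδ) = √(24 × 200) nm, or about 69 nm. Could it also feel the dish beneath it? That correction scales with contact radius divided by thickness, here 69/6000, so it is roughly 1% and negligible.

The indentation exceeds the tip radius, which would matter for a spherical tip, but your model describes a paraboloid. The contact radius remains below the shaft's 80 nm radius, so that geometry is reasonable over this interval, although you shouldn't extend the fit much deeper.

Rearranging F = (4/3)[E/(1 − ν²)]√R δ^(3/2) gives E = 3F(1 − ν²)/(4√R δ^(3/2)). The numerator is 2.25 × 10⁻¹⁰ N and the denominator is 5.54 × 10⁻¹⁴ m², giving about 4,060 Pa. Report an apparent nuclear Young's modulus of about 4 kPa, measured at 10 µm/s over the first 200 nm of indentation, with no substrate correction needed.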